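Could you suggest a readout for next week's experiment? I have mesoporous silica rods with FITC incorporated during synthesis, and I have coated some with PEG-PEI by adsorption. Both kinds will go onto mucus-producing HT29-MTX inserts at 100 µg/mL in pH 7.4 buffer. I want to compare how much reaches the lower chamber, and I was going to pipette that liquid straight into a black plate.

Digest before you read. Despite its positive charge, PEG-PEI can cut brightness around 5- to 20-fold, so raw signals would undercount your coated rods. That estimate is tentative, so measure your blank-subtracted coated-to-bare ratio at equal silica concentration and gain.

Make standards from each dosing suspension in your assay buffer. Rock them, the blanks and the samples overnight in 1 M NaOH to free the dye. Read at 490 nm excitation and 520 nm emission, then calculate (signal − blank)/slope with each formulation's own slope. Small amounts below the cells may be escaped label.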